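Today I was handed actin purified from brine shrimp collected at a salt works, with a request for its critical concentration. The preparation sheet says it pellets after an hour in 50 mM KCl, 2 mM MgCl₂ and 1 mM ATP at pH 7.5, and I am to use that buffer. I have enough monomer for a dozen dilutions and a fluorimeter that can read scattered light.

Will I see the filaments? Haloarchaeal actin in molar KCl can pellet yet remain invisible by scattering until a crowder such as PEG is added. But mine is ordinary animal actin in 50 mM KCl, however salty the pond was. Such filaments scatter readily, so I have no reason to add PEG and risk shifting the threshold.

I will polymerize the dilutions in the stated buffer, wait for steady readings at 90°, and subtract blanks. The critical concentration is where the rising line meets the monomer baseline.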